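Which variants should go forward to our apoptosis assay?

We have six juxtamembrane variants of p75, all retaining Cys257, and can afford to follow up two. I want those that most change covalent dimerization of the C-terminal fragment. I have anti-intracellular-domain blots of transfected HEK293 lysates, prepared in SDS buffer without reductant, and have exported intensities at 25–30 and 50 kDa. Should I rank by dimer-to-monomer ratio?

Most people would rank those ratios directly, but I would rerun the samples first. Without reductant, p75-CTF can smear, probably through aggregation, leaving monomer undercounted. Your winners might simply aggregate most.

Prepare all variants and wild type in sample buffer containing 1% β-mercaptoethanol, heated and timed alike. This should remove the smear while sparing the transmembrane Cys257 link, which the usual 5% may break. The dose is only one lab's working value, so check it against 0% and 5% in well-separated lanes. Then choose variants by their ratios relative to wild type.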